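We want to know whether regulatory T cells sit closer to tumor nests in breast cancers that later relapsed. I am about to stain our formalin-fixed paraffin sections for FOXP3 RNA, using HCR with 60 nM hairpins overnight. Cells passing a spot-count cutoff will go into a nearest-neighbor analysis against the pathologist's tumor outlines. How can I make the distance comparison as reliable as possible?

Try lowering each hairpin to 6 nM before staining the cohort, keeping amplification at 12 to 16 hours. At 60 nM, nonspecific spots can turn bystanders into apparent FOXP3 cells, pulling your distances toward those of ordinary cells. Shorter amplification would weaken genuine spots in this autofluorescent material.

The improvement is reported but unquantified, so run serial sections at 6, 20 and 60 nM, each beside a no-probe control. Use the lowest concentration that retains known positive cells for both patient groups, and only then measure distances.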